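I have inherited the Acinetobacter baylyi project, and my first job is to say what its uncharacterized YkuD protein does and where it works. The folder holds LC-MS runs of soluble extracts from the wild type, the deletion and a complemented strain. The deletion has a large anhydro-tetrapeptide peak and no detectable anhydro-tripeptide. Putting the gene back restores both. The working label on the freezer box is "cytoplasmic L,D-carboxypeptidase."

Before I accept that label, I should ask where these molecules were an hour before harvest. They were largely in the wall. If a periplasmic L,D-transpeptidase stopped making tripeptide stems, turnover would deliver this same pattern, and complementation would rescue it equally well. The missing tripeptide actually bothers me, because a carboxypeptidase mutant can still receive some from its wall.

I will first search the existing runs for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. If trimming has failed, Mpl will reuse untrimmed stems, so the former should become abundant as the latter falls.

Next I need muramidase digests of sacculi. Losing 3-3 cross-links, tripeptides and glycine-exchanged stems would point me to a transpeptidase.

I will also delete ampG in parent and mutant, then analyze pellets and spent medium. A cytoplasmic enzyme cannot trim fragments that never enter, so its effect on anhydro-tetrapeptide should disappear.

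This reasoning has little testing across species, so I will back it with localization and a purified-protein assay. For today, I can write only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.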